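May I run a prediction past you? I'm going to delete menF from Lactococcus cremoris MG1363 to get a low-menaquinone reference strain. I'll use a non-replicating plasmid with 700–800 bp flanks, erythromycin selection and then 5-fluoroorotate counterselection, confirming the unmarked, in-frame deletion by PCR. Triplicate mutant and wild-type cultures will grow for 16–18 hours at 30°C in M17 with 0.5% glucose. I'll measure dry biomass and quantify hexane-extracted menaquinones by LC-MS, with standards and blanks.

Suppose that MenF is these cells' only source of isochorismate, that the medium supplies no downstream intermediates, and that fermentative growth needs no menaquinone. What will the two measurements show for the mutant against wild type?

I'd expect no detectable menaquinones in the mutant, with dry biomass about the same as wild type. The wild type should give its usual long-chain forms, mainly MK-9 and MK-8.

MenF makes isochorismate at the entry to the pathway. With no other source and nothing downstream in the medium, the cells can't build the naphthoquinone ring, and any inherited menaquinone will have been diluted away during strain construction. Growth shouldn't suffer, because in glucose M17 without added heme both strains get their ATP by fermentation.

Could the construction itself mislead you? An unmarked, in-frame deletion leaves no cassette to disturb downstream transcription, and even reduced expression of neighbouring men genes couldn't lower a product that's already absent. A stray mutation is possible, but it would have to bypass the block or appreciably alter growth yield, and neither is likely from a routine allelic exchange. I wouldn't change the prediction for that.

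So your reference should be effectively menaquinone-free, and I'd report it as below the LC-MS detection limit per gram dry weight.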